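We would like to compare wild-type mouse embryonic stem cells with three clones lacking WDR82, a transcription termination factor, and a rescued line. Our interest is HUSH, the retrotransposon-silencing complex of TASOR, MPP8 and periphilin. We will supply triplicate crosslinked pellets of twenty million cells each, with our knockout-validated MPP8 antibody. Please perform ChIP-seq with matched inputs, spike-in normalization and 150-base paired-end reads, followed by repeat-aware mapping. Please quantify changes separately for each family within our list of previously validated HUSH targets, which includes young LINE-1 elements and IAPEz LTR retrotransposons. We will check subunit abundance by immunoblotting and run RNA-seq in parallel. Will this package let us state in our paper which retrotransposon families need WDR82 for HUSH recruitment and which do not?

Young LINE-1 and IAPEz copies are highly repetitive, so many reads will have no unique origin. However, a read that is ambiguous between copies usually still identifies its family, and family totals are what is wanted. Matched inputs account for copy number, while spike-ins preserve any global loss of signal. I see no obstacle there.

Knockout clones also adapt as they grow, and losing a termination factor could alter HUSH abundance. Three clones and a rescue make a clonal accident unlikely, immunoblots will reveal depleted subunits, and RNA-seq will show whether target transcription has changed. Those possibilities are reasonably covered.

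What troubles me is that MPP8 is standing in for the entire complex. Its chromodomain binds H3K9me3, whereas periphilin binds RNA and TASOR provides the scaffold. MPP8 therefore has a way to contact chromatin that need not involve transcription termination. At IAPEz elements, KRAB zinc-finger proteins and KAP1 recruit SETDB1, which keeps renewing H3K9me3 largely independently of HUSH. If WDR82 loss disrupted transcription-coupled recruitment there, MPP8 could still keep rebinding that mark, potentially without its partners. At young LINE-1 elements, where methylation depends more on HUSH itself, both the mark and MPP8 could fade.

The same recruitment defect could thus produce two different ChIP results, inviting the conclusion that one family needs WDR82 and the other does not. Knockout validation shows that the antibody recognizes MPP8, but cannot show what accompanies it. Normal subunit abundance says nothing about location, and IAPEz could remain silent through KAP1 either way.

As specified, the package will establish which families need WDR82 for MPP8 occupancy. I am fairly confident that retained MPP8 alone would be insufficient to claim independent HUSH recruitment, though I cannot predict whether the subunits will actually separate. I would add spike-in ChIP-seq for TASOR and periphilin, using validated antibodies in the same lines, and call a family WDR82-independent only where all three subunits remain within a prespecified margin of wild type.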